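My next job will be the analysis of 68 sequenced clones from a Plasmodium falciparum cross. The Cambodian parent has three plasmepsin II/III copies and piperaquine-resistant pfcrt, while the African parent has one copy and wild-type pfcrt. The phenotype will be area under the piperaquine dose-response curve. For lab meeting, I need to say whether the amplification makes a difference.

These clones come through meiosis, cloning and culture, and those with the Cambodian flanks will emerge with one to several copies, often fewer than three. Nobody knows at which stage copies go missing. A SNP scan will lump those clones together, a likely reason such scans can overlook real plasmepsin effects. So for all 68, I will estimate copies as repeat-unit depth over single-copy flanking depth. Then I will split the clones by pfcrt allele and fit curve area against copies in each set. Those two slopes and their confidence intervals will go on my slide.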